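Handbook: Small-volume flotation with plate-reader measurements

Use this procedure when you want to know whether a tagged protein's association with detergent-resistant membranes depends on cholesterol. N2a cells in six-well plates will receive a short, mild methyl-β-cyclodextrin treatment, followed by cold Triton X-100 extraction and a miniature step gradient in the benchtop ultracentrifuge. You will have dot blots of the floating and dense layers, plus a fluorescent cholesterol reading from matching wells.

1. Spin the gradients even when the plate reader shows no cholesterol loss. Mild treatment can displace proteins in N2a cells without changing that reading, so screening on it could discard responsive samples.

2. Quantify phosphatidylcholine and sphingolipids by thin-layer chromatography against standards, pooling wells as needed. Their shares can drop while cholesterol looks stable. Express all lipids per milligram of protein to see actual losses.

3. Include vehicle wells and repeat three times independently. Laboratories get different results, so establish the response in our stock.

4. After treatment, give some wells 1 mM water-soluble cholesterol for 30 minutes at 37°C, and others plain medium. Measure lipids and flotation in both to detect overloading or unaided recovery.

Is this certain to identify the cause? No. Add-back can reverse a shift without any measured cholesterol deficit, and bulk profiles cannot show which lipid moves a protein.

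Record cholesterol loss as supported if it alone falls and add-back, but not recovery, restores both cholesterol and flotation. Record other shifts as cyclodextrin-sensitive.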